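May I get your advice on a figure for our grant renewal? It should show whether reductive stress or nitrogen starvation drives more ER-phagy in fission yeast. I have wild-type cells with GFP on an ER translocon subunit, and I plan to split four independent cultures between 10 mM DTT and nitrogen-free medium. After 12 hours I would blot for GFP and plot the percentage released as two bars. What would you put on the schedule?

Schedule microscopy with those blots. GFP release needs proteolysis as well as delivery, so your bars cannot safely rank the treatments. In fission yeast, DTT can produce less cleavage than starvation while producing more autophagosomes with membrane cargo. Only one comparison, unmatched for strain and timing, supports that reversal, but you should design around it.

First introduce Cpy1-mCherry to label vacuoles. Split your four cultures as planned, and at 12 and 24 hours image and blot cells from every flask. Using fixed microscope settings, divide background-corrected vacuolar GFP by whole-cell GFP and average it for each culture.

If DTT gives as much vacuolar signal or more, with less cleavage, that points to impaired proteolysis. If it lowers both, describe the result as lower delivery.

Should the renewal also make a claim about capture, add electron microscopy of fusion-defective fsc1Δ cells after 12 hours. Count ordinary autophagosomes and those enclosing a membrane ring in more than 50 autophagosome-containing cells per sample.

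For the figure, try vacuolar delivery as your primary ranking, and place the matched blots underneath.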